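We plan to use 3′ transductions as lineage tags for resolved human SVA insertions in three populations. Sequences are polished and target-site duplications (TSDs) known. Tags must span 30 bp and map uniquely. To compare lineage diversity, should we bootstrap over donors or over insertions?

Best answer: Resample donors, but first examine what qualifies as a tag. Fixed criteria can exclude entire categories, which resampling never restores. Selecting engineered cells for increased CRY1 protein similarly loses functional clones in which feedback possibly lowers the total.

Your casualties would be lineages with tiny or repeatedly copied tags, giving tidy confidence intervals around too few lineages.

SVA transductions can be as small as 9 bp, often the source's TSD. Retain short segments, and accept those matching directly after a candidate parent's tail, checking chance matches against unrelated flanks. For multiple hits, exclude probable transduced siblings, which have a following poly(A) or share a TSD pair with an SVA. Group insertions by their recovered origins, and bootstrap with those groups.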